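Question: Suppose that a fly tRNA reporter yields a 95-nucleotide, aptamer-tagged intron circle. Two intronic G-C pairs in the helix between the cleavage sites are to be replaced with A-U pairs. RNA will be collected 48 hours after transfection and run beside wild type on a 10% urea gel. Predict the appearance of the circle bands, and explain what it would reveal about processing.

Model answer: The comparison involves a sequence change within a molecule that has no ends. Such molecules may not denature fully, so their mobility can depend on more than length.

The endonuclease is thought to measure from the tRNA body, so the mutant circle may well remain 95 nucleotides long. It could nevertheless be fainter and slower, and sizing it from the gel would then overestimate its length. Both lanes may contain doublets.

None of this would locate a cut. A few substitutions can reproducibly slow an intron circle with an unaltered junction, and circles sharing one junction can separate into two bands, probably through conformation or modification. Because some mutations do move cuts, both RNAs should be reverse transcribed, amplified with divergent primers and sequenced across the junction. Until then, a shift should be reported only as "slower migration, cause undetermined".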